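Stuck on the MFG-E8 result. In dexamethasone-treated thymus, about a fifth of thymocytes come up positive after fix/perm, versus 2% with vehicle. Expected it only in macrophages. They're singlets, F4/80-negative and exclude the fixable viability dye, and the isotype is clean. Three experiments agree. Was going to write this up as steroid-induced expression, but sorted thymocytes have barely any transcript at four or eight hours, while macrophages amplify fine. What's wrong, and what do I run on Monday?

Your thymocytes are most likely early apoptotic cells coated with MFG-E8 made by macrophages. Dexamethasone makes them expose phosphatidylserine, which MFG-E8 binds, while their membranes still exclude viability dye. Staining after fix/perm detects surface protein too, and an isotype can't distinguish bound from synthesised protein. An earlier transcript pulse or antibody cross-reactivity with dying cells is much less likely.

On Monday, split vehicle and treated samples. Stain one half unpermeabilised for MFG-E8, CD4, CD8 and viability, then add annexin V in calcium-containing buffer. Include a tube without annexin, since the two compete for phosphatidylserine. Fix and permeabilise the other half for MFG-E8 and cleaved caspase-3. Coating predicts a similar positive fraction without permeabilisation, concentrated in apoptotic double-positive thymocytes. Don't rely on an EDTA wash to strip it, because MFG-E8 binding is calcium-independent.

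To establish the source, culture sorted thymocytes from untreated mice with 1 µM dexamethasone for four to six hours, then add recombinant MFG-E8 to half for 30 minutes. They should die in both tubes but stain only when it is supplied.

If they turn positive on their own, check transcript at one and two hours and try a second antibody, or knockout cells if available. Hold off on writing up induced expression, as the likely finding is that dying thymocytes are being tagged for clearance.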